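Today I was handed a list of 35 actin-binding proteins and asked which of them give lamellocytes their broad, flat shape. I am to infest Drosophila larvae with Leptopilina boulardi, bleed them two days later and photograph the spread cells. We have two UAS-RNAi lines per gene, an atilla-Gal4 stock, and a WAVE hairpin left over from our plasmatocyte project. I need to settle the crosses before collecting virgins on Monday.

Two days is all these cells take to form. RNAi only stops new synthesis, and atilla-Gal4 starts during differentiation, so protein made beforehand could preserve the shape until I bleed. I want the hairpin running earlier.

I will order Tep4-Gal4 (Bloomington 76750). I think of it as a progenitor driver, but it is also active in lamellocytes, where it is stronger than atilla-Gal4. I will cross it to both lines per gene, with luciferase RNAi as my baseline.

The WAVE hairpin won't do as a positive control, since lamellocytes look normal without WAVE or Arp2/3. I need frl, Rac2 or Cdc42 RNAi, which should give stellate cells with low circularity (4π × area / perimeter²).

Before crossing off a gene, I will stain for its protein if an antibody exists. It should fade from Atilla-positive cells and remain in nearby plasmatocytes. This matters because depletion is established only for Frl and WAVE, and the benefit of starting early is still an inference. If a cross yields few lamellocytes, I will repeat it with atilla-Gal4 in case the progenitors needed that gene.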